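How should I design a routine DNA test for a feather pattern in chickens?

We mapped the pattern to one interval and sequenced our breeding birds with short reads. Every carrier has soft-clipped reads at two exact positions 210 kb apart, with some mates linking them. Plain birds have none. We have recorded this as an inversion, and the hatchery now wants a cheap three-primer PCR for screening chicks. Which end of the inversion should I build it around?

Hold off on the screening primers, because either junction may not exist. If carriers have DNA missing from the reference, its reads can settle on a short matching repeat at an intact site. They are clipped where the match ends, always at the same base and only in carriers. An assay built there could score every chick as plain.

First amplify across both positions by long-range PCR in homozygous patterned and plain birds. Put primers in cleanly aligned flanks, allow for products many kilobases longer than predicted, and sequence them with long reads. Avoid heterozygotes here, since the shorter allele can dominate the reaction. A site that matches the reference in patterned birds is probably intact.

Next, polish the recovered allele with your short reads, splice it into the reference where its flanks belong, and remap the flock. Both clusters should vanish. If one remains, look for an assembly error or a second variant.

Then design your assay around a confirmed junction, and check its calls against depth and junction reads on the amended reference.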